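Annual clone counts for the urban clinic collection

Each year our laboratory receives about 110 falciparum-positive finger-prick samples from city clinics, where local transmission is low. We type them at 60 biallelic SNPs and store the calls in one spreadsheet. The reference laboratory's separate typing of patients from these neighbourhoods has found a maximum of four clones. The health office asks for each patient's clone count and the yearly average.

These calls arise because each blood-stage clone carries one allele per locus. Heterozygous calls appear where clones differ, and scarce DNA leaves gaps. Our typical sample is therefore homozygous and sometimes incomplete.

1. Run THE REAL McCOIL's categorical method with maxCOI = 4, the reference laboratory's maximum, and starting value M0 = 2. Do not add generous headroom, because even entirely homozygous samples can then score above ten and distort the average.
2. Confirm 20 genotyped infections per locus, the default minimum.
3. Log each sample's missing, heterozygous and homozygous minor-allele fractions, since many gaps or minor alleles mark those most vulnerable.
4. Average 1 − p^m − (1 − p)^m over called loci, using allele frequency p and estimated count m. Unrelated clones should give roughly this heterozygosity, so flag samples far below it.
5. Repeat with caps of 8 and 15 and another M0, because support for tight caps comes only from simulations. Review every patient. Reject jumps in homozygous samples, but raise the cap if heterozygosity supports more than four clones.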